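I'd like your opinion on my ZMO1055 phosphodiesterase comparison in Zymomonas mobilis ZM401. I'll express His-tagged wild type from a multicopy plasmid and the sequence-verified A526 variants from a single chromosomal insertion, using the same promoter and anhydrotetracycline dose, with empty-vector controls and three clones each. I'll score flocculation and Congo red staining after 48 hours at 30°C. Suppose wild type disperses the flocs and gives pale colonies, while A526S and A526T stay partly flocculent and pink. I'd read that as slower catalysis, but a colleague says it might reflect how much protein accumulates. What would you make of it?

I start from what flocculation and Congo red report, which is cellulose production and therefore, indirectly, cyclic di-GMP. That depends on total phosphodiesterase activity, meaning the amount of enzyme multiplied by its activity per molecule. Ranking alleles this way relies on comparable expression, and I don't see that here. Wild type is on a multicopy plasmid, while the variants are single-copy. The same promoter and inducer dose don't equalise gene dosage.

Could the gap be too small to matter? I would roughly expect severalfold or more, and even a modest difference could separate partial from complete dispersal. Single-copy wild type might itself look pink and partly flocculent. The substitutions could also reduce stability, compounding the difference. Empty vectors and sequence verification reveal neither effect.

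So I side with your colleague: slower catalysis is possible, but this result cannot establish it. I would put wild type, A526S and A526T at the same chromosomal site with identical tags, then compare phenotypes and anti-His blots, including the membrane fraction, across an inducer titration. If the variants remain more flocculent at matched protein levels, I would infer lower activity per molecule, and confirm slower catalysis by measuring cyclic di-GMP hydrolysis with equal amounts of enzyme.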